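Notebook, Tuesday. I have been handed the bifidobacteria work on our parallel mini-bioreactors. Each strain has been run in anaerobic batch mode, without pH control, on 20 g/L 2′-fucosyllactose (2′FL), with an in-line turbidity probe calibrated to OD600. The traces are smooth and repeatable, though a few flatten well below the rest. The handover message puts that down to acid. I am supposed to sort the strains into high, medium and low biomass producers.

I need to vary the 2′FL concentration, going well below the present loading, before I sort anything. Our 20 g/L is 2% (w/v), and final biomass can be lower there than with much less sugar. A strain could be showing little more than half its best yield. Continuous logging won't reveal that, because every trace starts from the same concentration.

I'll run 2, 4, 6, 8, 10, 15 and 20 g/L, beginning with a known utilizer and several of our strains, and eventually covering every candidate for medium or low. Inoculum and medium strength must stay constant, so I'll balance the sugar stock additions with water. I also need lactose and no-sugar vessels.

Each condition gets three independent cultures and about 72 hours. I mustn't end a run at its first plateau, since a second phase may follow.

Then I'll plot blank-corrected final OD against loading. I would look first around 6–8 g/L, but our curves must decide, and the lowest loadings may simply starve the cells. Routine runs will use a loading near the peak plus a second, in case strains differ.

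For each strain I'll calculate 1 − (OD at 20 g/L / peak OD) and confirm the peak in a fresh run. My table will show every OD with its loading, the peak and whether the class moved. Anything tested only at 20 g/L gets a note that its maximum yield may be underestimated.

I can't accept the acid explanation yet. A simple acid ceiling would hold yield level as sugar increased. If ours drops, I'll measure initial and final pH and leftover sugar, run a matching lactose series and order 2′FL from another source. Product assays are no shortcut, since 1,2-propanediol can stay steady while biomass changes.

The evidence for this decline is thin, and pH, osmotic effects and impurities all remain possible causes. I can't just double the old numbers.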